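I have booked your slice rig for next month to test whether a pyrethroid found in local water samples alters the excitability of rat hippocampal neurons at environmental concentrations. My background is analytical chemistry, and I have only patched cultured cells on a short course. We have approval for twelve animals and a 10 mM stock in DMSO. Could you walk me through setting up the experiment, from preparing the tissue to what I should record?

I would record CA1 pyramidal cells in whole-cell current clamp, comparing pyrethroid with vehicle in separate slices. Allow three rats for practice with an experienced patcher, one for a pilot and eight for the experiment.

- Prepare ACSF containing, in mM, 125 NaCl, 2.5 KCl, 25 NaHCO3, 1.25 NaH2PO4, 2 CaCl2, 1 MgCl2 and 20 glucose, continuously bubbled with 95% O2 and 5% CO2.
- Use rats aged three to five weeks if your approval allows. Remove the brain quickly and cut 300 µm slices in ice-cold, bubbled sucrose cutting solution. Recover in ACSF for 30 minutes at 34 °C, then 30 minutes at room temperature.
- Fill 3 to 5 MΩ pipettes with, in mM, 130 potassium gluconate, 10 KCl, 10 HEPES, 0.2 EGTA, 4 MgATP and 0.3 NaGTP, adjusted to pH 7.3 and about 290 mOsm.
- Perfuse at 2 mL/min and 32 °C. Approach smooth cells with positive pressure, accepting those resting below −55 mV with stable series resistance under 25 MΩ. Balance the bridge.
- Record ten minutes of baseline and twenty of exposure. Every five minutes, note resting potential, then apply 500 ms steps from −100 to +400 pA in 25 pA increments, starting from −65 mV.
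- Also stimulate the input fibres (Schaffer collaterals), using an electrode placed in stratum radiatum before patching. Near −60 mV, without synaptic blockers, adjust the baseline intensity until ten shocks at 1 Hz evoke about five spikes. Repeat at that intensity during exposure, looking for increased spike probability.

Step counts can miss a sodium channel activator, whereas near threshold a few millivolts turn failures into spikes. That advantage is uncertain for pyrethroids in rats, so compare spike probability and total spike count in the pilot, then fix one as your primary outcome. Also measure input resistance, threshold and the afterdepolarization following a single spike, since pyrethroids prolong sodium channel opening. Aim for three or four cells daily, covering vehicle, one environmental concentration and a 10 µM positive control, and treat the rat as the replicate. Keep DMSO at 0.1% throughout, including baseline.

Pyrethroids stick to plastic and wash out poorly, so use glass reservoirs, dedicated PTFE tubing and a fresh slice per exposure. Run the positive control last, then clean with ethanol and water. Measure the concentration leaving the chamber, because adsorption could produce a false negative.

If patching remains unreliable after the practice animals, switch to extracellular CA1 population spikes, which are easier but also reflect synaptic effects.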